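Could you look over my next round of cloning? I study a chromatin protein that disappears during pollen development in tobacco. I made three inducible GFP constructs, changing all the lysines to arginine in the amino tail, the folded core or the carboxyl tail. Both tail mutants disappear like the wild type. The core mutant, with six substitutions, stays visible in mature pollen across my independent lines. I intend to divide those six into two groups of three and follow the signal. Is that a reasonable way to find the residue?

A hasty report would name all six core lysines as degradation sites, when one might account for everything. Your subdivision is the right way to find out.

Domain mutants can mislead when they disappear normally and the domain is then discarded, since some substitutions may have canceled the stabilizing effect of another. Your core mutant persists. Its effect has survived all six changes, so you have a positive result to follow.

1. Build and sequence the two groups of three. If you have ubiquitination data, even from leaves, put the strongest candidates together. Otherwise, group them by conservation and exposure.
2. Keep the inducible promoter, because stabilized variants can abort gametophytes. Run the wild type and the full core mutant alongside the new constructs.
3. Measure abundance before the normal decline and in cells that ordinarily retain the protein. This helps distinguish slower removal from a higher starting level.
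4. For each independent line, count the fraction of pollen at the same stage that retains signal, allowing for transgene segregation. Look for agreement among lines.
5. Divide whichever group persists into singles. If neither group does, test singles and small combinations drawn from both, since redundant lysines may have been separated.
6. Once you have a suspect, compare its single mutant with a construct carrying the other five changes. If only the single persists, you have localized the effect.
7. Confirm normal nuclear distribution and compare photobleaching recovery with wild type, to check that the mutant is not simply binding chromatin more tightly.

You can then report a lysine required for timely removal. Showing that it receives ubiquitin in pollen will take direct biochemistry. There is no need to rebuild the tail mutants before pursuing the core, so order the two constructs as planned.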